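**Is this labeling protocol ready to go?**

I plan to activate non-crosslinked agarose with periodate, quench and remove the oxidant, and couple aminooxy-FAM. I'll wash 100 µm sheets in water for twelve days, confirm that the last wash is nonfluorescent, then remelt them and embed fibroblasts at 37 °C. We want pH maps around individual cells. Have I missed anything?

**Accepted answer**

People will ask about periodate toxicity, but you quench and remove it long before the cells arrive.

Look at your endpoint, though. It measures what is coming out, whereas you need to know what stays behind. Slow release and complete removal can both give a blank wash.

FAM leaves agarose very slowly, probably because the polymer holds it, and even thin sheets take days. Twelve days of occasional water changes can leave about half the signal mobile in bulk agarose; your sheets should clear faster, but may not clear completely. Free dye could wander or affect the cells, and any local loss of brightness would look like acid production.

So make two changes before running it. First, purify the polymer while it is still free of cells. Per 150 mg dry agarose, dissolve in 20 mL DMSO, precipitate with acetone and soak the filtered solid overnight in 200 mL acetone, then rinse and dry. Together these steps leave no detectable mobile FAM, and it isn't known whether either solvent treatment suffices alone.

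Second, make fluorescence recovery after photobleaching your endpoint. In a recast 1.5% gel, follow several bleached spots for 500 seconds and one for 1–2 hours, alongside a water-washed control. Any recovery means another round of purification.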